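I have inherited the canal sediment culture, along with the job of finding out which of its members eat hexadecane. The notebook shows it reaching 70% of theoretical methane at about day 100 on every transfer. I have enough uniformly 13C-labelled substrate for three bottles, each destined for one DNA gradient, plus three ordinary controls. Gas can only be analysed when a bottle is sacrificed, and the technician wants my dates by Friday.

Those hundred days describe unlabelled substrate only. Fully labelled hexadecane can go many weeks slower, despite the small textbook isotope effect, so stopping everything together could leave me little heavy DNA. I'll request days 90, 100 and 115 for controls, and days 105, 140 and 170 for labelled bottles. Then I'll pair bottles by conversion, meaning methane above a substrate-free blank divided by 12.25 moles per mole of hexadecane. The lag is thinly documented and may not appear here. My day 105 bottle will check that and cover me either way.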